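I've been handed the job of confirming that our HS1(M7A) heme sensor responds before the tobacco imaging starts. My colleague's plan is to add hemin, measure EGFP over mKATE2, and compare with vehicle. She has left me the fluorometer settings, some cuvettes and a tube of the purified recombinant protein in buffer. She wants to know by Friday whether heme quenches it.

Will hemin reach the sensor? In leaf discs without surfactant I'd worry, since even the cytosol can stay unresponsive, probably from poor uptake. There I'd raise heme with 5-aminolevulinic acid and lower it with gabaculine, watching cytosol, plastids and mitochondria, because nuclei barely budge. Labs' experiences differ, so I'd verify that in our plants.

But this protein is in solution, with nothing to cross. I'll follow her plan: titrate fresh hemin, keep solvent constant, subtract blanks and look for a falling ratio.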